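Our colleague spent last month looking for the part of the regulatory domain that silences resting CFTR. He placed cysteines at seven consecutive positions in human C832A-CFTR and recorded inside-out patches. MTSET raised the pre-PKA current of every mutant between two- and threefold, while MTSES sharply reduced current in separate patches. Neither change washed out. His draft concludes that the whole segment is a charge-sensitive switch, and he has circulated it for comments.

The conclusion is premature, because C832A can produce this entire pattern with no added cysteine. Cytoplasmic MTSET stimulates it about two- to threefold in either phosphorylation state, and 50 µM MTSES causes a large, irreversible loss of current. Resistance to washout does not reveal which target reacted. Experience elsewhere is mixed, so he should begin by trying each reagent on his own parent construct.

For the main comparison, he should record parent and mutants in 1 mM ATP for at least three minutes, apply 50 µM MTSET to a plateau, and check whether more adds anything. He should then wash with ATP present and add 75 nM PKA. After leak subtraction, he should report post-MTSET current divided by the initial current, and also divided by the final PKA current.

A position counts only when the first ratio is significantly above the parent's. Something like ten- to twentyfold would be typical, although it is not a threshold.

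The MTSES data should leave the argument. Normalizing them to a heavily inhibited control would not rescue them.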